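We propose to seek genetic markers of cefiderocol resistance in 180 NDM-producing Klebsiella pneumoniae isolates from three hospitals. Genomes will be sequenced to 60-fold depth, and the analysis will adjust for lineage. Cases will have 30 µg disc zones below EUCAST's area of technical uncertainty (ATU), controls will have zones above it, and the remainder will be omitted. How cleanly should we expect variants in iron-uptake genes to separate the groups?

Review: The groups are defined by an indirect reading, with the doubtful middle removed to make them pure. That works only if errors stay in the middle. If test conditions push a whole population towards one side, an outer group fills with misclassified members, and real differences are diluted.

Your cases are the group at risk. In Enterobacterales with metallo-β-lactamases, cefiderocol discs can overcall resistance, probably through some combination of minimum inhibitory concentrations (MICs) near the breakpoint, disc manufacture and agar composition. I would expect poor separation, and you might dismiss a real marker because so many supposed cases lack it.

A zone below the ATU does not establish resistance in these organisms. As many as three quarters of such isolates may be susceptible in broth, although that fraction depends on local strains and materials and cannot be used to adjust your counts. Please obtain an MIC for every isolate within or below the ATU by microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth. Define cases as MIC above 2 mg/L, subject to current breakpoints, and have a reference laboratory check some discordant isolates, since commercial panels also err. Then redo the power calculation with the confirmed cases before paying for sequencing.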